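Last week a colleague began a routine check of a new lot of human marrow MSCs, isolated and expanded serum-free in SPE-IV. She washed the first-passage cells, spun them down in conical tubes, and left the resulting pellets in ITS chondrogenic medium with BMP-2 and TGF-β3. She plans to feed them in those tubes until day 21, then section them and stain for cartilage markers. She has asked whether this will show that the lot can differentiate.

Most people would simply withdraw the expansion medium and use standard ITS induction medium, as she has, and here that is correct.

Complete withdrawal becomes a concern when serum-free-expanded marrow MSCs are dispersed in agarose. There they can die by day 10, possibly for want of contact and anchorage, and 5% SPE-IV is included throughout induction to sustain them. Her cells remain in pellets from start to finish, and pellets survive and differentiate without that addition. She has no reason to change the recipe or restart.

She should continue feeding every two to four days, taking care not to aspirate the pellets, and fix and section them on day 21 as planned. A proteoglycan stain will show matrix, and an antibody to procollagen IIB will identify cartilage-specific collagen production. That antibody is more informative than one against total type II collagen, which also detects the nonchondrogenic IIA form. If the sections are positive and her negative staining controls are clean, she can record the lot as chondrogenic in pellet culture.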